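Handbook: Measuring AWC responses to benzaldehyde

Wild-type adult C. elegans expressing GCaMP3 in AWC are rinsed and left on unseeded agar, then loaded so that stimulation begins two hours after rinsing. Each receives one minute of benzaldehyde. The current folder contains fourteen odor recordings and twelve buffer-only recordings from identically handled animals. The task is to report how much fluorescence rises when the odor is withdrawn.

These animals have spent two hours without food by the time the odor arrives. Adults imaged directly from a lawn can lack the AWC removal response altogether, but that cause is absent here. Expect the familiar rise and analyze the recordings as usual.

1. Average a fixed prestimulus window to obtain F₀, then calculate ΔF/F₀ = (F − F₀)/F₀. This adjusts for differences in resting brightness.

2. Align the traces to odor withdrawal and plot their mean, because withdrawal is what triggers the rise.

3. Show each animal's peak from the same window after withdrawal, so that readers can see the spread.

4. Process the buffer recordings identically. They reveal how large a peak noise and spontaneous transients can produce.

5. Report the response with its uncertainty and the two-hour interval, so that others can match the preparation. No feeding correction or repeat experiment is needed.

Reports of suppression by food vary among laboratories. Should you ever want to drop the unseeded plate from this procedure, first check fed and starved animals side by side.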